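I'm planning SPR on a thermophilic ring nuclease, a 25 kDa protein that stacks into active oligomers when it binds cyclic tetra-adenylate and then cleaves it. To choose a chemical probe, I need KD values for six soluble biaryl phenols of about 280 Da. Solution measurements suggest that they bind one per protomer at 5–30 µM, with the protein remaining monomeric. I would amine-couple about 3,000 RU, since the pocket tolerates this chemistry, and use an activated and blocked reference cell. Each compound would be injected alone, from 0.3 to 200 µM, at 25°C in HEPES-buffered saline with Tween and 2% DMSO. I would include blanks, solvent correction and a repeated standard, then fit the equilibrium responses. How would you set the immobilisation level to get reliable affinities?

The small size of your compounds sets the lower limit on loading. At one molecule per protomer, 3,000 RU multiplied by 280 over 25,000 gives a maximum response of about 34 RU. If only half the coupled protein remains active, you still have about 17 RU, which is comfortable on a well-behaved instrument. Dropping to 1,000 RU would leave roughly 6 to 11 RU at saturation, making the lower concentrations hard to measure.

Would crowding at 3,000 RU change what you are measuring? Protein is far more concentrated in the surface layer than in a typical solution assay, which could matter if binding were coupled to stacking. But stacking is triggered by cyclic tetra-adenylate, which you are not injecting, and your solution measurements indicate that these compounds bind a protein that stays monomeric. You therefore have no need to help neighbours assemble, and no particular reason to keep them far apart. Dense surfaces can also cause transport limitation and rebinding, but those affect the approach to equilibrium rather than the plateau you will fit.

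Your reference cell has no protein, so it excludes less solvent than the active cell, and small DMSO mismatches will not subtract perfectly. That is exactly what your solvent correction addresses. Biaryl phenols can bind nonspecifically at high concentrations, though solubility and Tween make this less worrying, and reducing the protein would shrink the specific signal along with any sticking to it. Your top concentration should give about 87% to 98% occupancy, enough to define the curves, and the repeated standard will reveal any loss of surface activity.

I would keep the level at about 3,000 RU and run the series as designed. When fitting, compare each maximum with the roughly 34 RU expected, since a response climbing well beyond it would suggest additional binding. I expect reliable affinities from this surface, although compounds with very similar values may remain too close to rank.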